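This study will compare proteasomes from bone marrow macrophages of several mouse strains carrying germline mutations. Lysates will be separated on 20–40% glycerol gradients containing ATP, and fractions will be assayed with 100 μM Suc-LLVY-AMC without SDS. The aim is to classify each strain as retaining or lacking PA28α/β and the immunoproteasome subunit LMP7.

The primary outcome will be immunoblot detection of PA28 and LMP7, because normal cleavage confirms neither protein. Although PA28 strongly stimulates purified 20S cores, its constitutive loss leaves activity in these fractions nearly unchanged. LMP7 loss lowers activity here while core abundance stays similar, but results differ between labs, with similar or much higher cleavage in other preparations.

To establish what activity means in our hands, we will process wild-type, PA28α/β-knockout and LMP7-knockout macrophages alongside the study strains. Controls will be verified by blot, and their cleavage compared at equal protein loads across independent cultures.

Lysate blots will support statements about abundance only. Assembly will be assessed on native gels probed for α4, Rpt6 and PA28β, with the PA28 knockout identifying nonspecific bands.

We will apply the decision rule to each protein separately. Where knockout activity overlaps wild type, strains will be classified by blot alone. Where it separates reproducibly, whether upward or downward, activity will serve as an initial screen, and the blot will determine the final classification.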